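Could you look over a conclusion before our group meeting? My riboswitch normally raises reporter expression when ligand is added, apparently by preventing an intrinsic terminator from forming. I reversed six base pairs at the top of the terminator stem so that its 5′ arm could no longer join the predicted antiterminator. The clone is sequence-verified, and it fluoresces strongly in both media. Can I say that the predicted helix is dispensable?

Calling it dispensable could mistake a failed terminator for a failed model. Even four reversals next to the loop can spoil termination while preserving complementarity, GC content, and the U-tract. Evidence for that number is narrow, so measure your hairpin's tolerance. Reverse one pair, then two, and onward, separately from both ends of the overlap. Assay each version, your existing mutant, and wild type without the aptamer or upstream antiterminator strand. Set aside any mutants leakier than wild type. Among the rest, full switches that stay dim in both media support your helix.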